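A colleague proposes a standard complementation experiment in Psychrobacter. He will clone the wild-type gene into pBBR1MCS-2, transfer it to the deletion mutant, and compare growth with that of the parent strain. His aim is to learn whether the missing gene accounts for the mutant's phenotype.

The comparison is sound, but it assumes that a broad-host-range plasmid will establish in this mutant. Some Psychrobacter strains don't support pBBR1MCS-2, although those failures are only loosely documented. Findings vary by lab, and complementation with it works in D2.

He should first mate the empty backbone into the mutant itself, adding a parallel mating with a native-replicon shuttle if he has one. Success means clean single-parent controls and plasmid recoverable from verified Psychrobacter. I recommend keeping his backbone if it succeeds, and otherwise trying the shuttle with selection maintained throughout.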